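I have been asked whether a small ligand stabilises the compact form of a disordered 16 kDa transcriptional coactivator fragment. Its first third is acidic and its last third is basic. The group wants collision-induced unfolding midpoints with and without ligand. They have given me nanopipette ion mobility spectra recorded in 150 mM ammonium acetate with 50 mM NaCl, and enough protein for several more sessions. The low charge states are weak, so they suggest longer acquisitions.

Those midpoints need a compact precursor, so I should fix the buffer first. The acidic and basic ends can attract, and salt screens that attraction. The chain then opens in solution and sprays as extended, highly charged ions. Sodium adducts will not reverse this, and longer acquisitions will not restore the population.

Ionic strength is I = ½Σcᵢzᵢ², summed over every ion's concentration and charge. Ammonium acetate counts, so we are at 200 mM. Removing NaCl alone leaves 150 mM. I will start near 20 mM ammonium acetate, matching both samples and confirming that the ligand still binds.

With emitter size and gentle source settings fixed, I will record mobility for every charge state. I will normalise each cross section distribution to unit area, weight it by its intensity share and sum them. Then I can choose an intense, low-charge, measurably compact precursor present in both samples.

The evidence for this buffer choice covers one protein and no unfolding curves, so I will check the compact fraction in both buffers with replicates.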